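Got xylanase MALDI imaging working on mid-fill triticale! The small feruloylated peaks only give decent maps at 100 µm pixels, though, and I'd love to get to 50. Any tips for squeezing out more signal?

My first bet would be the matrix, followed by the digestion. A 50 µm pixel covers a quarter of the area, so you may need several modest gains. Try these on small regions of consecutive sections, judging by signal to noise for your feruloylated peaks.

- If you use plain DHB, try DHB with N,N-dimethylaniline, which often gives stronger, more even oligosaccharide signals. A common spotting recipe is 100 mg/mL DHB in 50% acetonitrile with 2% dimethylaniline. Dilute it to suit your sprayer and use extraction, as the amine is toxic.
- Look for sodium and potassium pairs 16 Da apart. Grain is rich in potassium, and about 1 mM sodium acetate in the matrix is a starting point for favouring one adduct.
- Compare your current xylanase loading with double the amount, applied in fine passes. Keep the incubation humid, but prewarm the slide, since condensation will blur 50 µm detail.
- Check for acetylated fragments at m/z 743 and 875, whose M+2 isotopes (roughly 10% of the parent) can pass for feruloylated signal at 745 and 877. They are abundant in young wheat, though mid-fill triticale may differ. If present, add an acetylxylan esterase that spares ferulate to the xylanase, and confirm that they vanish while 745 and 877 persist.
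- Before digestion, try two 30 second rinses in 70 to 80% ethanol to remove the sugars and salts that suppress signal at mid-fill. Avoid alkaline treatments, which strip ferulate esters.
- Make sure the laser samples most of each pixel, and add shots until they stop contributing signal. If your instrument offers selective ion accumulation, centre it on your targets.

After checking your existing spectra for acetylation, I'd test the rinse and the new matrix first, separately and together, against your current method. Check the tissue edge each time, because signal spreading beyond it means you're losing resolution.

When processing, sum the adducts of each fragment, and pool feruloylated fragments that share a distribution. If the maps are still speckled, 75 µm gives you over twice the area of 50. You can also map the abundant fragments at 50 µm and the feruloylated ones at 100 µm on the next section.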